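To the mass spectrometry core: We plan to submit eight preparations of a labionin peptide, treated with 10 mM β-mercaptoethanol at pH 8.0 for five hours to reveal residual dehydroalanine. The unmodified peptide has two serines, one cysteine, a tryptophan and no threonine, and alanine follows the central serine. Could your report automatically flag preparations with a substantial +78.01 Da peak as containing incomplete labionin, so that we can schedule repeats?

Before automating a rule like this, we ask whether the finished product could give the same signal, since closing a ring can make an otherwise sluggish group reactive. With labionin, that happens to dehydrobutyrine just after the central residue. Probably because it is distorted, it can take up enough thiol to make a good preparation look mostly unfinished.

Dehydrobutyrine comes from threonine, however, and your peptide has none. Both serine-derived alkenes are consumed in making labionin, so the finished molecule has no acceptor left to activate. A +78.01 Da adduct therefore points to residual dehydroalanine, as you intend. We'll apply the standard flag, and you can schedule repeats directly from the report.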